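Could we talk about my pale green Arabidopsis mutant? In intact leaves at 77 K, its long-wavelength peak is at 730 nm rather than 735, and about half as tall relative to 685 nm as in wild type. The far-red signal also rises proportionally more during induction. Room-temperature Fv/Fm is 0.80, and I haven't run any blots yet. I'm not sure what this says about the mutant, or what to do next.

My best bet is a defect in PSI or its antenna, LHCI. The 735 nm band comes from red chlorophylls in properly assembled Lhca proteins, so a weaker, bluer peak points there, while your Fv/Fm suggests healthy PSII. The larger far-red rise needn't mean more spillover: with less PSI emission, PSII's variable tail makes up more of that signal.

I'd consider these causes, in order:

- LHCI is reduced or poorly attached. Expect low Lhca proteins, especially Lhca4, or smaller PSI complexes on a native gel. A high chlorophyll a/b ratio would suggest an underlying chlorophyll b shortage.
- There are fewer PSI cores. Expect low PsaA, less oxidisable P700 and often a lower a/b ratio.
- Paler leaves reabsorb less fluorescence. This alone could halve your ratio and shift the peak slightly, and it probably contributes either way.

First, grind both genotypes in cold buffer, dilute to about 5 µg chlorophyll per mL, and repeat the spectra. If the difference vanishes, it was optical. Measure chlorophyll a/b the same day.

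If it persists, blot for PsaA, Lhca1 to Lhca4, D1 and Lhcb2 against a wild-type dilution series. Load by leaf area or total protein, since equal chlorophyll can hide losses. If amounts look normal, check assembly by blue native PAGE.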